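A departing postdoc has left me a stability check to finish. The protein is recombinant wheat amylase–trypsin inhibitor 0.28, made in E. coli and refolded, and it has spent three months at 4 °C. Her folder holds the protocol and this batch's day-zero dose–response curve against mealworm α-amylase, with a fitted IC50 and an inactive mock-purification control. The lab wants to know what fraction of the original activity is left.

What I need is a measurable starting activity. Recombinant wheat inhibitors don't always have one against their namesake enzymes. CM3 from human cells, and 0.19, CM1 and CM3 from Pichia, can fail against both amylase and trypsin while still fresh. With human-cell CM3, I would try α-glucosidase for that reason.

Here, though, the folder already gives an amylase IC50 for this very batch, and the mock control shows that the purification background wasn't responsible. The baseline exists, so I'll carry on with mealworm amylase.

I'll follow her protocol, matching the enzyme activity, starch concentration, buffer, temperature and preincubation time. I'll run the refrigerated protein in replicate dilutions spanning the old IC50 and extending well above it, in case potency has dropped. After subtracting enzyme-free blanks, I'll calculate inhibition as 1 − (rate with inhibitor / rate with buffer) and fit the new midpoint.

The fraction remaining is her day-zero IC50 divided by mine. If it now takes twice as much protein to halve the rate, half the activity is left.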